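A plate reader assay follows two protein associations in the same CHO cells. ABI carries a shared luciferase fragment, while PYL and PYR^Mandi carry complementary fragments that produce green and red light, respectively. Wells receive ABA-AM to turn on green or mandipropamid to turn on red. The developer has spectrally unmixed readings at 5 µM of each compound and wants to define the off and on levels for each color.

Red light equals background plus a term proportional to PYR^Mandi–ABI complexes. Micromolar ABA-AM creates some of these despite competing PYL, because the engineered receptor retains a weak ancestral response. ABA-AM wells therefore cannot define red's off level, whereas mandipropamid does not detectably activate PYL.

Using vehicle as the baseline gives leak = (red with ABA-AM − red with vehicle)/(red with mandipropamid − red with vehicle).

Occupancy falls with dose, so dilute ABA-AM while green remains usable. Try 200 nM, aiming below 10%, and verify on your plates, since that dose rests on limited imaging evidence.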